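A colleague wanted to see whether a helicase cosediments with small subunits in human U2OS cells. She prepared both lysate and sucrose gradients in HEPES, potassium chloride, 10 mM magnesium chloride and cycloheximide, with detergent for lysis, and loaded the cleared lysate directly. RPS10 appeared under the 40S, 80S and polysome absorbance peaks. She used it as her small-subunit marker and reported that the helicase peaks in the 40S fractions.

Such profiles arise when ribosomal particles sediment with their proteins still attached. That can fail after roughly 30 mM EDTA, which appears to strip RPS10 and some RPLP0, making rRNA necessary for locating the subunits. Her samples stayed in 10 mM magnesium with no chelator, so that cause is absent. RPS10 is a suitable marker here, and its distribution agrees with the absorbance trace. She should keep the labels and report cosedimentation of the helicase with the 40S fractions as planned.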